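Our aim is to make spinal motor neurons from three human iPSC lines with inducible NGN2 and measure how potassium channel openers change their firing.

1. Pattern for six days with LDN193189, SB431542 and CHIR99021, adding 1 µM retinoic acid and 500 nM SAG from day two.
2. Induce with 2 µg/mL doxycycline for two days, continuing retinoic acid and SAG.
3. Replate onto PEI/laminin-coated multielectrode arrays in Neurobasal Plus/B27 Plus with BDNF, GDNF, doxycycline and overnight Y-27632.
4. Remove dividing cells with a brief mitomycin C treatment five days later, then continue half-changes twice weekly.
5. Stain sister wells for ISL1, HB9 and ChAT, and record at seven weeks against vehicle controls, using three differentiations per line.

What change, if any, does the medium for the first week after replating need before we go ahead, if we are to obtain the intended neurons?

Retinoic acid and SAG disappear at step 3, while doxycycline continues. NGN2 drives cells strongly towards becoming neurons, but does little by itself to make them motor neurons, so I need to ask whether their identity is secure by then.

At replating, the cells will have had about six days of both signals and only two of NGN2. Human cells generally need around a week of such patterning to establish OLIG2 broadly, then several more days to leave the cycle and turn on ISL1 and HB9. I would expect their caudal character to be largely set, but withdrawal falls close to the time when motor neuron fate is being fixed. Slower cells could become interneurons or neurons of mixed identity, in proportions that differ among the three lines.

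Carryover is unlikely to bridge that gap. Even if one percent of the old medium survived dissociation and washing, it would leave about 5 nM SAG and 10 nM retinoic acid, with the latter decaying and both diluted at each feed. BDNF and GDNF support survival but do not replace those signals.

The rest of the medium looks sound. Doxycycline is already there to sustain induction, and Y-27632 covers replating. Dividing cells could multiply severalfold in five days, but NGN2 should arrest most and mitomycin deals with the remainder, so I see no need for a Notch inhibitor. Mitomycin will spare neurons of the wrong type, however, and these could contribute spikes and synaptic drive that alter the apparent response to channel openers. The sister-well staining would reveal a mixed culture only after it was too late to correct.

The outline would probably yield some motor neurons as written, and I cannot say how large the shortfall would be. I am fairly confident that longer exposure makes the outcome more dependable, at little cost. I would keep 1 µM retinoic acid and 500 nM SAG in the medium for the first week after replating, replenishing them at feeds and after the mitomycin wash, then go ahead as planned.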